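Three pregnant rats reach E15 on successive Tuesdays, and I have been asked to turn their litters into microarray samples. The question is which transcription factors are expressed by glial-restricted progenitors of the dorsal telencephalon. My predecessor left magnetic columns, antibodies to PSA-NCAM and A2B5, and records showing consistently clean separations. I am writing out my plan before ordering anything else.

Above all, I must grow the selected cells for about seven days in bFGF on fibronectin/laminin, passaging twice, before taking RNA. Straight off the column, only a fifth or so will be anything other than postmitotic neurons. These neurons are themselves A2B5+/PSA-NCAM−, so another column would achieve nothing. Their feeble adhesion and poor survival in progenitor medium are what I can exploit.

Each Tuesday, I'll remove PSA-NCAM+ cells, capture A2B5+ cells and set some aside for βIII-tubulin staining. Multiplying the unstained proportion by my total count gives the approximate starting number of progenitors. The rest go onto coated plates at 37°C in DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Anything unattached gets discarded. Serum stays out because it drives astrocyte formation, and PDGF-AA is no substitute for bFGF because it leaves me with neurons and hardly any progenitors.

A week later, I'll repeat the stain on a matching well. I'm aiming for zero positives in 300 cells, a 95% upper limit near 1%. If neurons linger, I'll consider a third passage, but all litters need the same schedule before I rinse and lyse.

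Spare coverslips should stain for A2B5, nestin and Sox2, but not Olig2, PDGFRα, NG2, O4, CD44 or GFAP. To address possible stem cells, I'll run three treatments for six days:

- I expect GalC+ oligodendrocytes in 1 ng/mL PDGF-AA plus roughly 45–50 nM each of T3 and T4.
- I expect GFAP+ astrocytes in 2% fetal bovine serum.
- I expect no neurons in 10 ng/mL NT-3 plus 100 nM retinoic acid, although unsorted cells should make them.

Support for this procedure is slim, so I'm keeping every control. Transcriptome stability is untested, and my write-up will say "culture-expanded". If we need expression as it is in the embryo, I'll pilot single-cell sequencing or RNA-compatible fixation followed by sorting for βIII-tubulin-negative cells.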